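An optical instrument reports everything that absorbs or emits in its detection band, whether or not you meant to measure it.

Our plate reader users meet this when crosslinking silk with tissue matrix. New bonds add fluorescence, while the peroxidase and peroxide that make them reduce the matrix's native fluorescence, possibly through oxidation. The net change can be negative even as bonds form.

Our microscope users meet it in leaf cells. At standard settings for green fluorescent protein, a chloroplast's natural emission can outline its edge. A tagged protein is then assigned to the envelope, although the light comes from something else.

Both need the background identified under the actual conditions of measurement.

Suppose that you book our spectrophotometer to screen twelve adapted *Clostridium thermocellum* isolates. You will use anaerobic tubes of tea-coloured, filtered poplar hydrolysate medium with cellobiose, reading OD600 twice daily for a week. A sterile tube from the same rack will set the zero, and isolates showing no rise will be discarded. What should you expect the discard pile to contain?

Your reading has two contributors, and the control tracks only one of them, without cells present. An unrecognised gain in background invents signal, as in the leaf, while an unrecognised loss erases it, as in the gel. Here turbidity stands in for the new bonds, and the liquor's colour for the matrix fluorescence. Expect that some discards could be modest growers.

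The reason is that *C. thermocellum*, adapted or wild type, can make poplar hydrolysate paler, enough to read below a co-incubated blank. Please bring samples that we can centrifuge, starting just after inoculation. For every isolate and time, we will read the whole culture and its fresh supernatant against water, at equal dilution and path length. The difference should rise beyond replicate noise if cells are accumulating. Keep flat or borderline isolates until washed-pellet protein has confirmed the result.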